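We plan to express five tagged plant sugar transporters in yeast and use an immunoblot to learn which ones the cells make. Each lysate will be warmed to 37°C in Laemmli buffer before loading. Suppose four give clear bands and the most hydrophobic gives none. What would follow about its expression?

A band requires protein to be made, survive preparation, enter the gel and transfer, so a blank lane cannot single out expression. The other four transporters vouch only for themselves: in Plasmodium lysates, a very hydrophobic protein can be missing after 37°C treatment yet appear after room-temperature incubation while others blot well. That rests on informal experience with one protein, making temperature an open suspect in yeast. Therefore split a fresh lysate in Laemmli buffer between both temperatures for 45 minutes and blot equal amounts together. Adopt room temperature if it repeatedly wins.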